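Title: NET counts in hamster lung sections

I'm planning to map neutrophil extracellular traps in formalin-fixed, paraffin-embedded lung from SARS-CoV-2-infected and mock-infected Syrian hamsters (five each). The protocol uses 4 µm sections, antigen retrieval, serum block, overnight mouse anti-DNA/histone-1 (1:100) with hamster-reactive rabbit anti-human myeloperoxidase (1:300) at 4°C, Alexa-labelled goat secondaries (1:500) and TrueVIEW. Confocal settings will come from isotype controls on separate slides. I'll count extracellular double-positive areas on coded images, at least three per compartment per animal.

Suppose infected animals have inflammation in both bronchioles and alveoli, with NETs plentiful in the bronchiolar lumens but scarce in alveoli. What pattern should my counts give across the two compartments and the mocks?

The obvious expectation is that your counts will follow the NETs, with many in infected bronchiolar lumens, few in infected alveoli and almost none in mocks.

What could undo this is signal that merely resembles NETs. Inflamed, fixed lung contains autofluorescent red cells, along with mucus and debris that can hold antibody nonspecifically. To change your pattern, though, that material would have to be extracellular, exceed background in both channels and be abundant enough to rival the real traps. TrueVIEW suppresses much of the autofluorescence, serum blocking reduces sticking, and your isotype-based settings discount general background. Stray DNA/histone antibody binding would not score unless myeloperoxidase signal coincided with it. Your alveoli also provide a useful comparison, since they are inflamed and stained on the same section. Background caused by inflammation would tend to raise counts in both compartments, slightly narrowing the contrast. An occasional luminal clump may be miscounted, but that is small beside plentiful NETs.

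The expected pattern therefore holds. **Infected bronchioles should give clearly the highest counts**, with double-positive strands and webs in the luminal exudate. **Infected alveoli should be low**, at or somewhat above mock levels, even where intact myeloperoxidase-positive neutrophils are common. **Both mock compartments should be near zero.** Average the images within each compartment for each hamster, so that you compare five animals per group.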